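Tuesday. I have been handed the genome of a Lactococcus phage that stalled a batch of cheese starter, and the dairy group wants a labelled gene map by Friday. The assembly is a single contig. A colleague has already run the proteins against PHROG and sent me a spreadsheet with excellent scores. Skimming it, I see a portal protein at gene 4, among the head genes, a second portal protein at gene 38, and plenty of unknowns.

Two portals catch my eye, because a phage normally needs one portal gene. The scores cannot settle this, since they show family membership and say nothing about whether the family was named correctly.

I remember phrog_800, called "terminase small subunit" in the September 2021 release. In Kuttervirus it is surplus to the real terminase pair, lies far off among nucleotide metabolism genes, and resembles deoxynucleoside kinase structures, so it is probably a kinase.

Gene 4 is my likelier portal, but position alone cannot disqualify gene 38, because phage genomes are mosaic. I will build HHblits profiles against UniRef30 and search them all against pdb70, including the named ones. I want probability above 80%, E-value below 1e-3, and coverage beyond one small domain. Then I will ask what pathway gene 38's neighbors serve.

If structure and neighbors agree on another job, I will rename it as putative and record the old label, release and evidence. Otherwise, an unresolved duplicate gets "uncertain". Finally, I will check that relatives share the arrangement. Their sharing the label would prove nothing.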